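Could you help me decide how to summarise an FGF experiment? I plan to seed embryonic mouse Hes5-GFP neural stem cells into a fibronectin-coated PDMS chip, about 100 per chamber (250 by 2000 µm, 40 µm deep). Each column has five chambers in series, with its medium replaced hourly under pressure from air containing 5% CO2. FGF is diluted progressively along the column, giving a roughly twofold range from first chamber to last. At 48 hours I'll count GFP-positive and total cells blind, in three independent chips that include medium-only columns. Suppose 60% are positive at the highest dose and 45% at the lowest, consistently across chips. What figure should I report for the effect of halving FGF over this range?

A cell in the last chamber shares 20 nL with about 100 neighbours and waits an hour between feeds. Typical neural stem cell medium supplies roughly 350 pmol of glucose in that volume, while the cells consume roughly 10 to 30 pmol per hour. Starvation would require most of the supply to disappear. Even with a couple of doublings and some medium inherited from upstream, hourly replacement makes that unlikely. Oxygen arrives through the PDMS, and the 5% CO2 maintains the medium's pH.

The same cell could receive factors secreted upstream, but each exchange limits their accumulation. To explain the result, position alone would have to shift the positive fraction by something approaching 15 points. That is unlikely with this feeding schedule, and the medium-only columns provide a check for positional trends. The main sustained difference the cell experiences over 48 hours is therefore its FGF dose.

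The figure to report is a fall of about 15 percentage points in Hes5-GFP-positive cells at 48 hours, from 60% to 45%, for a roughly twofold reduction in FGF over the tested range. This is equivalent to a 25% relative decrease.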